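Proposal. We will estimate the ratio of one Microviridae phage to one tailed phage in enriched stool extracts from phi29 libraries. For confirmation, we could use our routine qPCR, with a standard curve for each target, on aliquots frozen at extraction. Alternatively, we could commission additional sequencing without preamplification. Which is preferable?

Review. Confirming one amplification with another raises the possibility of a common error, as when different tree programs misclassify a bacterium from the same flawed alignment. That would require both methods to overcount single-stranded genomes. It may happen when tagged random reverse transcription runs directly into PCR, which can yield as many Microviridae as phi29 without second-strand synthesis. Results vary among labs, so users of that method should check it.

Here, however, the aliquots are taken before phi29 acts. The qPCR melts both kinds of genome and reads each against its own standards, so it does not inherit the libraries' preference. Additional sequencing is unnecessary. Use the routine qPCR as proposed.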